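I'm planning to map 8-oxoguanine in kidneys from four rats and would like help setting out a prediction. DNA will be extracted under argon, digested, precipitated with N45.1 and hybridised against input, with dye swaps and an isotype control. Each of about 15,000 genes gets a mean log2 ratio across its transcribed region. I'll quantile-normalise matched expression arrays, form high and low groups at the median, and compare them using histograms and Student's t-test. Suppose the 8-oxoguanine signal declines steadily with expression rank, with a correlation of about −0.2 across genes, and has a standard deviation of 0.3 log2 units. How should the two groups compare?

If this comparison missed the trend despite clean dye swaps and isotype controls, the median split would be a suspect, since it puts similar genes on opposite sides. Its cost can be estimated. Under a rough normal approximation, the two halves differ by 1.6 standard deviations of expression, giving an 8-oxoguanine difference of 0.2 × 1.6 × 0.3, or about 0.1 log2 units. With 7,500 genes per group, the standard error is about 0.005. The difference would have to shrink a further tenfold to be lost, and a steady decline gives no reason for that.

The controls also cannot reveal correlation between neighbouring genes, which makes the t-test overconfident. However, even a tenfold reduction in effective sample size would leave t near 6.

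The high-expression group should therefore average roughly 0.1 log2 units below the low-expression group, or 6–7% less signal. The histograms will look very similar, offset by about a third of a standard deviation and overlapping by roughly 87%. Student's t-test should nevertheless be overwhelmingly significant, with t around 20 in magnitude. The prediction is a small, clearly detectable shift.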